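Does finding RNA in a purified band of virus shells prove that it was inside them? It does not, even if the RNA withstands a nuclease. Cells containing no shells yield resistant RNA at the same gradient position, possibly protected by cellular complexes. In general, purification shows which things travel together and leaves open why they do.

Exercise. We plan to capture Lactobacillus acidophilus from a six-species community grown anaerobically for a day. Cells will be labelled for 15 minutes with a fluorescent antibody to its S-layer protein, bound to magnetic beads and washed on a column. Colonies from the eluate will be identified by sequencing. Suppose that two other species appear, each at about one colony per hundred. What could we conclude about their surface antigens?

Solution. The only evidence that these species carry the antigen would be their presence in the selected fraction. Yet whatever is stuck to a selected object gets selected too. The eluate matches the band, and the two species match the supposed cargo. Declaring that they share the antigen would overstate what the antibody binds. The comparison has a limit: the RNA arrives independently of the shells, whereas attached bacteria need their carrier, so a mock sample lacking the target could look reassuringly clean.

We could therefore conclude nothing yet about antigens. Other species can adhere to L. acidophilus, apparently by surface proteins, and be captured with a fully specific antibody. Stain each species alone to assess cross-reaction. Then divide a labelled, bead-bound community sample, remove any serum, and treat one half with 0.25% trypsin-EDTA for 15 minutes at 37 °C before its column. This treatment can detach neighbours while leaving the target fluorescent and magnetic. If they were passengers, the two species should dwindle in that eluate while target recovery stays steady.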